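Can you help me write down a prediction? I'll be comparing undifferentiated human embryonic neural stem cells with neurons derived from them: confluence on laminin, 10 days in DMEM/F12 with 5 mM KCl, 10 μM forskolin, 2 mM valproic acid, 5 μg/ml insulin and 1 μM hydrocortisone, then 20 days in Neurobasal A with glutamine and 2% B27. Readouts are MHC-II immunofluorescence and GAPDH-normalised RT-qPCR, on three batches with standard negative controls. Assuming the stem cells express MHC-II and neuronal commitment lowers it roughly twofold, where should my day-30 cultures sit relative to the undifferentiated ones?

Think about what your cells experience. They reach confluence, then spend ten days with valproate, forskolin and hydrocortisone, all of which can influence MHC-II transcription. Valproate at 2 mM will inhibit histone deacetylases, so a day-10 measurement would be hard to attribute to commitment alone.

But your cells then spend twenty days without it. The drug leaves with the medium changes, acetylation resets within hours to a day or so, and MHC-II RNA and protein turn over many times before harvest. To distort day 30, valproate would need to leave a lasting MHC-II change of around twofold, separate from the change in cell fate. That is possible in principle but unlikely.

By harvest, the committed cells have been maturing as neurons for weeks, although some neighbours may remain progenitors or become glia. These would dilute the bulk decrease: if 70% of cells halved their expression and the rest were unchanged, you would read 0.65. Neurons also rely less on glycolysis, so a fall in GAPDH could shrink the apparent difference. It would have to halve to erase it, which should be evident in Ct values at equal RNA input and would not affect your staining.

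I would write down that day-30 cultures will sit below the undifferentiated cells, at roughly half their MHC-II level, or somewhat above half in bulk qPCR if conversion is incomplete. Immunofluorescence should show a corresponding reduction, clearest in the neurons, with MHC-II still detectable.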